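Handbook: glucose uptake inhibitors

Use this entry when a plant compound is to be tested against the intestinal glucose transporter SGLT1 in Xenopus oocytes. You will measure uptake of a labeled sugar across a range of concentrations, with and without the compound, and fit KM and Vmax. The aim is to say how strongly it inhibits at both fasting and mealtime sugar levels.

KM can look constant even when an inhibitor's potency varies with substrate. Noribogaine, apparently noncompetitive at the human serotonin transporter in HEK293 cells, is roughly threefold stronger when high serotonin spans preincubation and uptake. How far this extends to other transporters is unknown, so check whenever only Vmax falls.

1. Determine uptake IC50 with sugar at about 0.05 and 5 times KM. Wide spacing exposes shifts that saturation fits may miss.
2. Run both levels with and without sugar preincubation, because earlier transport could change substrate or ions inside the oocyte.
3. Keep time in inhibitor identical, so that longer contact cannot mimic greater potency.
4. Pretreat oocytes for saturation curves in the same ways, so that the two assays are comparable.
5. Classify from the IC50 values, since they test potency directly. A drop at high sugar in both arms indicates an uncompetitive component, while a drop confined to the preincubated arm indicates dependence on prior exposure. If neither arm shifts and the intervals are tight, record the compound as noncompetitive over the tested range.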